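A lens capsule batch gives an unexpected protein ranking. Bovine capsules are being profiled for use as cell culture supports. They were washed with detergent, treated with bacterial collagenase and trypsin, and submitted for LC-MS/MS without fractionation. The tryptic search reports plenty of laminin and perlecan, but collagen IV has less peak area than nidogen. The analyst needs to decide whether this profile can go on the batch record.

Hold the result until you have checked the preparation. Blaming collagenase is tempting, because its helical cleavage products are missed by a tryptic search. Yet collagen IV can remain a leading signal when everything is dissolved and retained. Its NC1 domains withstand collagenase and probably provide intense peptides despite low overall coverage.

Begin by asking whether any pellet or supernatant was discarded, and inspect the NC1 peptide peaks. If material was lost or those peaks are weak, repeat the preparation as follows.

1. Suspend a small portion of washed capsule in 150 µL PBS. Add 50 µL of 1,000 U/mL collagenase and hold at 37°C for 24 hours. You may need to adjust the tissue load for thick capsules.
2. Keep all the liquid and solids together. Reduce, alkylate and digest with trypsin overnight.
3. Centrifuge and examine the sample under a microscope. Proceed only when nothing insoluble remains, and do not rely on either enzyme alone to achieve this.
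4. Desalt the complete digest and make three injections of 2 µg each.
5. Search with trypsin specificity and integrate peptide peak areas.
6. Remove cellular contaminants, whose contribution varies widely. Calculate 100 × protein area / total matrix protein area, and record both chains and family totals.
7. Check for prominent collagen IV and an α1:α2 ratio around 2:1, setting tolerances from replicates. An undetected α5 chain alongside α3 and α4 does not establish an unusual trimer.

For orientation, expect collagen IV to contribute roughly a sixth of matrix signal in retinal vessels. That guide has a narrow evidence base and may not transfer to bovine capsules, so establish your own range with independent, fully dissolved preparations. Label the recorded values as signal shares, since they may still understate true collagen content.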